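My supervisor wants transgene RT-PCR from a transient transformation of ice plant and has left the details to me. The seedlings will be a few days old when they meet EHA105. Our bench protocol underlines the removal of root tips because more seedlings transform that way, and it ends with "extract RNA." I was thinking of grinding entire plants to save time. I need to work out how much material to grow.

I cannot calculate an amount until I choose the tissue. Entire plants would probably water down the signal, and concentrating on the wounded roots would be worse. EHA105 expression in young ice plant turns up mostly in cotyledons, much less often in hypocotyls, and undetectably in GUS-stained roots. Perhaps wound compounds stimulate the bacteria while tissue susceptibility decides the site, but that idea is untested. Either way, I keep the cut and collect cotyledons.

Now the arithmetic is simple: n = target mass / mass per cotyledon pair. If spare pairs weighed 2 mg and I wanted 60 mg, within column capacity, I would need 30 seedlings per pool. Around three quarters should supply expressing cotyledons, though that says little about how many cells express. I will blot and freeze as I dissect, and include reference, no-RT and plasmid reactions.

I will also sow extras for an intron-GUS infection and stain them whole. The organ pattern is not widely established, so my own counts should replace that estimate.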